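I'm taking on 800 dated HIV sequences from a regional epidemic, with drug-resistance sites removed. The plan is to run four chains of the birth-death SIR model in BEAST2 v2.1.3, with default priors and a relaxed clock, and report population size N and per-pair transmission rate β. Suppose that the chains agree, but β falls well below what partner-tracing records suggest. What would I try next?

Colleagues would first suspect that drug selection had distorted the tree, but the resistance sites are already out. I'd look instead at how β is learned. Early branching speaks to βN, and whenever evidence bears chiefly on a combination, its ingredients can be wrong in compensating ways. Four agreeing chains would only show that the answer is repeatable.

So I'd see whether N looked large as well. This version's default analysis can miss low on β by about tenfold and high on N by about fivefold. Compensation permits that without explaining it, and the cause remains open. I could end up dismissing sound tracing records, or wasting time on a fixed topology, which doesn't help. Since other labs get mixed results, I'd have to establish whether it applies here.

My next move would be approximate Bayesian computation with a tree-shape kernel, which tends to be better for these two parameters and worse for removal and sampling. I'd time-scale a maximum-likelihood tree and run about 10,000 steps, simulating ten trees per proposal and averaging their normalized scores so that one lucky tree can't trap the chain. Kernel cost rises with the square of the tip count, so 800 tips will need generous computing time. Then I'd compare methods, looking for similar βN but higher N and lower β from BEAST2, and test both on simulated alignments like ours before choosing which values to report.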